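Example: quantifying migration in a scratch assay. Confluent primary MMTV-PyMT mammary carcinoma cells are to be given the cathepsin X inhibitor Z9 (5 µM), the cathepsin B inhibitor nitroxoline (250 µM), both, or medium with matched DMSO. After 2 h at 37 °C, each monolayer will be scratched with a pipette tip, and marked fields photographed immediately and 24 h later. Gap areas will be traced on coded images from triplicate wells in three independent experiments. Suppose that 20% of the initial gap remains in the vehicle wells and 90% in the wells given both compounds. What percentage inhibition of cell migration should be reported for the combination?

Let's do the arithmetic first. The vehicle wells close 80% of the gap and the combination wells close 10%, so closure falls by (80 − 10)/80, or 87.5%. To call that inhibition of migration, we need the treated cells to be alive and otherwise able to function throughout the 26 h of exposure.

Could Z9 be poisoning them? It would have to disable much of the monolayer to explain this result. At 5 µM, we are in an ordinary working range for a selective, reversible cathepsin X inhibitor, and losing that enzyme's activity isn't normally lethal. Z9 is an unlikely culprit, and its single-agent wells will help us check.

Nitroxoline is a different matter. It is an 8-hydroxyquinoline that chelates metal ions and has effects well beyond cathepsin B. It typically suppresses growth and kills cultured cancer cells at roughly a few to a few tens of micromolar. At 250 µM, we are around ten times or more above that range. We should expect growth arrest and extensive injury, probably with rounding and detachment. Dying cells leave a scratch open, and a gap that barely changes is just what we would see. Meanwhile, the vehicle cells keep dividing, which further widens the difference. Matched DMSO and coded images cannot separate these effects from motility.

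So we shouldn't report a percentage inhibition of migration from this experiment. We can say that gap closure was reduced by 87.5%, most likely largely through nitroxoline toxicity, and we should expect nitroxoline alone to look much the same. To measure migration, we would titrate nitroxoline down to the low micromolar range, starting around 1 to 5 µM, and confirm that viability and attachment are preserved over 26 h, both alone and with Z9. We would then repeat the scratch with proliferation controlled equally in all wells.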